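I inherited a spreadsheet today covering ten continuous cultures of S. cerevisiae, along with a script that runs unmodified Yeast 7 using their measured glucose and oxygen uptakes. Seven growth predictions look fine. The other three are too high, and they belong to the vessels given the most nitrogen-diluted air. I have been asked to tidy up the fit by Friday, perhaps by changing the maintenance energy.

All three misses sit where glucose uptake should be highest relative to oxygen. That makes me suspect the network, since extra maintenance would also drag down my seven good predictions. Yeast 7 can inflate growth in this regime by cycling through r_1117, a mitochondrial aspartate transport step lacking known support.

I will bound it to (0, 0) and redo all ten with both uptakes fixed. If any still overshoot, I will pin growth at its optimum, minimize summed absolute fluxes, and check the remaining loops against documented protein functions. Maintenance can wait until then.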